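Cell biologists naturally assume that if lipid fails to move between cells across a porous insert, transfer requires contact. But fluid taken from the donors can deliver lipid when the insert shows nothing, possibly because the pores exclude bulky carriers. More generally, a negative result may describe the route rather than the recipient's ability to respond.

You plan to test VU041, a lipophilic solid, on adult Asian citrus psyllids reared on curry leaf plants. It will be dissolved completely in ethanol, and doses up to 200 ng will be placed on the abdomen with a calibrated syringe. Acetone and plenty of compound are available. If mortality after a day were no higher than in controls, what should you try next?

Match the parts, remembering that the mechanisms differ.

| Part | Insert test | Psyllid test |
|---|---|---|
| Cargo | Lipid | VU041 |
| Suspected obstacle | Membrane | Waxy cuticle |
| False verdict | Contact is required | Compound is inactive |

An insert can be omitted, whereas contact toxicity has to be measured through the cuticle. Dissolved VU041 can fail there for want of a nonionic surfactant, which probably helps it spread and enter.

Before reaching for acetone or more compound, dilute 1% Tween-80 hundredfold in ethanol. Repeat the same doses and the control in this 0.01% vehicle, beside the original series. Activity seen only with Tween identifies formulation as the limit. Only if both series fail should you move to other solvents or higher doses.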